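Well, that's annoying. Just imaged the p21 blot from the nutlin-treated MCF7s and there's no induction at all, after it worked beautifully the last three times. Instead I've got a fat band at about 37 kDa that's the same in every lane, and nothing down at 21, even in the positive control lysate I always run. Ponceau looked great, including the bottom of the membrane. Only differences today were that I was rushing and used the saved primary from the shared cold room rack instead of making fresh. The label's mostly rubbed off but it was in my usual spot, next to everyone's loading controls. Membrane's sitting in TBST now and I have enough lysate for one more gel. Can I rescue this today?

Yes, very likely, and without using your last lysate. You almost certainly grabbed someone's GAPDH antibody, which gives a fat, even band at about 37 kDa. The blank positive control and good Ponceau point the same way, so your p21 should still be on the membrane.

1. Save today's image and skip stripping, which can remove protein. The two bands are far enough apart.
2. Cut the membrane just above the 25 kDa marker, staying well below the fat band, so its signal can't swamp p21. If the spacing is tight, leave it whole and cover that band when imaging.
3. Wash the lower piece three times for 5 minutes in TBST and reblock for 20 to 30 minutes.
4. Make fresh p21 primary from the stock vial at your usual dilution, and rock for about 2 hours at room temperature.
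5. Wash three times, then add fresh secondary for an hour. Match it to the p21 antibody's host species, whatever the mystery tube was.
6. Wash three more times and image with short and long exposures. You should have an answer in about four hours.

Read the positive control first. If it's back and the nutlin lanes are induced, you're done. If it's back but the treated lanes stay flat, look at the treatment itself, and probe the upper piece for p53, which nutlin should have raised.

If the control is faint or still blank, put the strip back in fresh primary overnight at 4°C, especially if that's your normal routine. Only if that fails would I run the last gel, using a 15% or gradient gel, a 0.2 µm membrane and another aliquot of p21 antibody. Keep the lysate frozen until then.

Pull the mystery tube from the rack and warn the lab, since someone may have your p21. The accidental band is a handy loading check, but reprobe with a known antibody before labelling it GAPDH in a figure.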